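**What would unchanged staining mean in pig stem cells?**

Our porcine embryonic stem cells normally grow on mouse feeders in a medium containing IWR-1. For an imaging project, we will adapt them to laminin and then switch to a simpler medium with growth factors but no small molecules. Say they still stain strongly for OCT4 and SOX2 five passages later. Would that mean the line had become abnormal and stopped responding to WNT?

**Best answer:** That result would not show it. Cells can manage without a WNT inhibitor and still respond when the pathway is activated.

This is known in established, primed bovine embryonic stem cells. They require IWR-1 on mouse feeders, but on vitronectin with FGF2 and Activin A they can stay positive for both markers through four to five passages without it. Give them the WNT activator CHIR99021 at 3 µM, though, and the markers disappear unless IWR-1 is present. Not every lab sees the same thing, and pig cells on laminin need their own check.

Staining one unchallenged culture cannot test responsiveness. Adapt your cells with IWR-1 present, then grow them at zero and 2.5 µM IWR-1, each with and without 3 µM CHIR99021. Follow growth for four to five passages and stain again. Marker loss with the activator, prevented by the inhibitor, shows that they still respond.

Choose your imaging medium from the two cultures without CHIR99021. Keep IWR-1 if its removal costs growth or either marker, and otherwise use the simpler medium for that span.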